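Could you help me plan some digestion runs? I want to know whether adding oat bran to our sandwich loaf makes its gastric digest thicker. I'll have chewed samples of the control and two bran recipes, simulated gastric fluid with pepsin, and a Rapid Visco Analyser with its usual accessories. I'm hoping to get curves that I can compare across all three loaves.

Start by running each loaf briefly, stopping, and checking whether the bread is perched on the paddle in a lump. The ordinary smooth cup lets chewed bread circle with the paddle and mix poorly. We have only passing reports of this, so I can't tell you how much it would distort your curves.

Baffles are a practical answer for bread. Stick three plastic strips, measuring 1 × 1 × 50 mm, vertically at even spacing inside the cup. Your standard paddle will clear them by about 1 mm.

Discard the chewer's first three mouthfuls, measure bolus dry matter for each loaf, and add water to about 25% solids. Halve that concentration with your gastric fluid, finishing at pH 3 and 25 ml. Log every second for two hours at 37 °C and 120 rpm.

With baffles, expect spikes. They may be pieces catching, so their disappearance only hints at breakdown speed.

If any loaf drags, confirm that the baffled cup mixes it, use that cup for all three, and compare their final viscosities as relative values.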